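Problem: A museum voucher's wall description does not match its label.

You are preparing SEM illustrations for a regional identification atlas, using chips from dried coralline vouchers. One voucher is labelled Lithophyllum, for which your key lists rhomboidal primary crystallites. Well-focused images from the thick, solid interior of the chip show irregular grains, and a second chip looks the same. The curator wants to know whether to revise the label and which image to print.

The likely cause is the tissue you imaged. A crust's thick interior is mostly perithallus, whose primary crystallites often appear granular in Lithophyllum. Further chips from that region will probably look similar. Examine the hypothallus before changing the label, even if it seems too old to be useful.

1. Scan a full-thickness vertical fracture at low power and locate the basal cells that grew on the substrate.
2. If the base was lost during collection, search for a buried conceptacle. Prostrate cells spreading over its roof, near the pore canal, form a secondary hypothallus that you can use instead.
3. Zoom in where two hypothallial filaments adjoin. Avoid cross walls within a filament, which have little or no primary calcification.
4. Identify the outermost layer, with crystallites parallel to the cell membrane. Leave the secondary radial rods and the grains lining the lumen out of this score.
5. Seek face-on views of thin, closely packed rhomboids, about 0.3–0.4 µm across and sometimes stacked. Apparent rods tracing the cell outline may be plates seen edge-on.
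6. Repeat in several cells. Name the tissue in every record and caption, and compare vouchers in matching tissue.
7. If neither kind of hypothallus survives, inspect epithallial and meristem side walls. These only occasionally give clear rhomboids, so irregular grains alone mean that the shape is undetermined.

If you find hypothallial rhomboids, print that image. The interior grains do not contradict it. With radial secondary rods, the plates support Lithophylloideae, although confirming the species takes other characters or DNA.

This remedy draws on qualitative observations of a few free-living specimens from two related species, mostly in secondary hypothallus, and success in other labs has varied. Verify it on a sequenced voucher, and do likewise for each additional genus. Published schemes describe epithallial and meristem walls, and hypothallial rhomboids may occur in other clades.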